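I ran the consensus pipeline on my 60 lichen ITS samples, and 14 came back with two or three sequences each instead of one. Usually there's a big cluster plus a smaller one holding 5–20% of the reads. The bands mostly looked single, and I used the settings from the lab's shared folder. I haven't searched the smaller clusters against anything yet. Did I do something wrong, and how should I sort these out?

You probably did nothing wrong. Lichens contain several organisms, and their ITS products can be similar enough in length to look like one band.

BLAST every cluster against GenBank or UNITE, and align each minor sequence with its sample's main one. That should separate these possibilities, likeliest first:

1. A different fungus usually means a yeast, parasite, endophyte or neighbouring lichen, while an algal hit is probably the photobiont. Record these and keep the sequence matching your specimen.
2. A nearly identical sequence suggests splitting by read errors, or real variation among ITS copies or intergrown thalli. Merge clusters differing only in orientation or homopolymer length, but keep well-supported variants. A single large insertion is often an intron.
3. An exact match to another sample's main sequence suggests contamination or barcode misassignment. Check your blanks and neighbouring wells, and require barcodes at both ends if your library allows it. Loose matching can put noisy reads in the wrong sample, so demultiplex again with fewer barcode errors allowed. If the minor cluster's share drops sharply, keep the stricter setting.
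4. A sequence whose halves match different organisms is a chimera and can be discarded.

Check that the shared settings suit your amplicon length, and don't assume the biggest cluster is the lichen fungus, since associates sometimes amplify better. If a sample stays ambiguous, re-extract from a clean lobe tip or apothecium and amplify with ITS1F and ITS4, which largely avoid the alga.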